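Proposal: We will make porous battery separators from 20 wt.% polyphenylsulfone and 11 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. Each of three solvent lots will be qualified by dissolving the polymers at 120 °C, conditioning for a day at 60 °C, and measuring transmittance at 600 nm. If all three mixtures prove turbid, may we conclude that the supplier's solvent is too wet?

Review: This test blames a contaminant for cloudiness while assuming that the clean mixture would be clear when warm. That assumption fails wherever heating itself reduces miscibility, because the ingredients then separate without any impurity. Your blend is such a case. Even dry solvent would fail, and you would reject good lots.

This formulation has two phases at every temperature from 20 °C to about 200 °C, so please drop the conditioning and measure water directly by Karl Fischer titration. To obtain a clear liquid for the separators, complete the heated steps, remix at room temperature, and chill sealed to about −16 °C, starting with an overnight hold. Allow it to recover to 20–25 °C without heating. Demixing restarts slowly, so read the transmittance then and cast promptly.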